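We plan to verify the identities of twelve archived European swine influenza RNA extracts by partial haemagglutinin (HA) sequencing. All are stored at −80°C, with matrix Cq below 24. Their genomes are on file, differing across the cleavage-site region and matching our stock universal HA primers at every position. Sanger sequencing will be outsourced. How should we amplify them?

Asking one primer pair to recognise several relatives carries a familiar risk: any variant lacking the recognised sites goes unseen. That is probably why universal HA primers validated mainly on bird viruses can fail on most European pig swabs, even strong ones, and why unknown swabs call for a pool with one short-amplicon pair per lineage.

Such dropout needs a mismatched template, however. Every candidate here has a known sequence that fits both primers, so even swapped tubes should amplify. The stock pair is the right choice.

1. Run the universal RT-PCR with routine controls.
2. Purify and sequence the products.
3. Match each read to its genome on file.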